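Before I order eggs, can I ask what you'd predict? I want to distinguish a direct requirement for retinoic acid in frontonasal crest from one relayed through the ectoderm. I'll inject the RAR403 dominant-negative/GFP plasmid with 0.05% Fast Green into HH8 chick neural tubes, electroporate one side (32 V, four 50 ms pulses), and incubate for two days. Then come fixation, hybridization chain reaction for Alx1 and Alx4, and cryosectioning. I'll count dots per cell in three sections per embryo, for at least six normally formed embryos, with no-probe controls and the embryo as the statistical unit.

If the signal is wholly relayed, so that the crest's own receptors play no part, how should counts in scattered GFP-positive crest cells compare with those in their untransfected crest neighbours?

The comparison rests on RAR403 acting only inside the cells that express it. At HH8, cranial crest is still in the neural folds, so electroporation labels some cells that later mingle with unlabelled crest in the face. If retinoic acid acts wholly through the ectoderm, both populations receive the same secondary signal, and blocking receptors in one of them should not affect its response.

One concern is that the pulses, plasmid load or GFP could lower Alx1 and Alx4 by themselves. To mimic a direct requirement, that would have to be a substantial, lasting reduction confined to GFP-positive cells. Neighbours on the same side experienced the same field and dye, acute injury has had two days to resolve, and GFP is generally well tolerated by chick crest. Any such effect is likely to be small. A GFP-only plasmid would be the appropriate check if a reduction appeared.

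A second concern is that the construct also enters the forebrain, and perhaps some surface ectoderm, where it could weaken signals reaching the crest. That could lower expression locally, but adjacent labelled and unlabelled cells would share the loss. It would obscure the comparison only if expression fell close to background, which is unlikely with mosaic transfection in normally formed embryos and would be evident against the opposite side. Because Alx expression varies across the face, the neighbours should be immediately adjacent and at the same depth beneath the ectoderm.

Under a wholly relayed signal, GFP-positive crest cells should have about the same Alx1 and Alx4 dot counts as their untransfected neighbours, giving a ratio near 1 in each embryo. A direct requirement would instead give consistently lower counts in the GFP-positive cells. Equal counts support the relay provided that RAR403 is effectively blocking the receptors, although they do not by themselves identify the ectoderm as its source.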